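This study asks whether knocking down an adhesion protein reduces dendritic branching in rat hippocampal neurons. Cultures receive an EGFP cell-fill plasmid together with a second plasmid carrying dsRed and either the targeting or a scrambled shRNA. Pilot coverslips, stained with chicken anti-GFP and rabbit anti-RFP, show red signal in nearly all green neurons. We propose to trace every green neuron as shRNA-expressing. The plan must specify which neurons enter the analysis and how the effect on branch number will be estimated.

**Main risk.** The effect estimate depends on green neurons really carrying the shRNA plasmid, which the pilot has not established. Certain rabbit anti-RFP antibodies react with EGFP, so neurons with only the cell fill could appear red. If half the traced neurons lacked the shRNA, the measured effect would shrink by about half. The cross-reaction has only been described qualitatively for one antibody, so we will test our reagent before tracing.

**Reagent check.** Sister cultures will receive either the EGFP plasmid or the dsRed plasmid alone. Fixation, all antibodies and imaging will match the pilot. Red intensity will be plotted against green for EGFP-only neurons of every brightness. Any red staining will prompt a repeat lacking anti-RFP. Its disappearance will implicate the primary, while its persistence will prompt checks of secondaries, bleed-through and autofluorescence. Red-only neurons will not count as evidence of specificity.

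**Response to failure.** We will substitute another anti-RFP and run both controls again. Our reserve option is native dsRed on coverslips without anti-RFP, which may exclude weakly expressing neurons. Antibody labeling will be moved to far-red wherever it must be distinguished from native emission.

**Reassessment of the pilot.** With f as the pilot overlap and c as the red-scored share of EGFP-only neurons, the co-expressing share is p = (f − c)/(1 − c). This holds for similar EGFP levels and full dsRed detection. It cannot identify individual neurons, and a c near one will require fresh staining.

**Inclusion and estimation.** The red cutoff will be fixed so that EGFP-only controls are rejected and dsRed-only controls are retained. We will then recount overlap. Green alone will qualify a neuron only if validated overlap is nearly complete. Otherwise, each neuron must show validated red signal. Branches will be counted blind, and we will report the knockdown-minus-scrambled difference with a confidence interval, treating independent cultures as replicates.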